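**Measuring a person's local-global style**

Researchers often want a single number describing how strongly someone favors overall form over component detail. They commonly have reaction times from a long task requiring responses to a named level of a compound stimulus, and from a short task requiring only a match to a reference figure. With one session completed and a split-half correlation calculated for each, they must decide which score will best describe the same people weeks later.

The telling detail is that one task names the level to attend to. Such tasks produce biases that change considerably between days, so excellent split-halves accompany retest correlations of just 0.3-0.4. Matching leaves attention free, and its reaction-time bias may retest around 0.7 despite poorer split-halves. Ranking by internal consistency can therefore select the wrong score. Nor does a short task's coefficient establish an upper bound, as it stays highly uncertain after length correction. Favor matching, and verify its advantage, which is not yet well established, by repeating both tasks a week later.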